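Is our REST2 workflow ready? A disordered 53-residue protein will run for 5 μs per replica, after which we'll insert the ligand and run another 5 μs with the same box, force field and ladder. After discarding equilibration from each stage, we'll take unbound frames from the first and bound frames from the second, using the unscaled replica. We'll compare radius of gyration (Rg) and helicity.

The heated replicas won't inflate your sizes, because you analyse only the unscaled one.

Taking a control from within the treatment workflow can be risky: if the treatment selects certain states, those left over may be atypical. Unbound frames can appear about 1 Å too large and create false compaction, probably because a ligand has captured the compact conformations.

For that, a ligand must be present while the reference is collected. Yours comes entirely from before insertion, so it is already a matched ligand-free simulation of equal length.

Go ahead as written. Identify second-stage bound frames by heavy-atom contacts within 6 Å, subtract the first-stage mean Rg, and combine blocking errors in quadrature. View your two measurements jointly, since compact helical states can grow at constant mean size.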